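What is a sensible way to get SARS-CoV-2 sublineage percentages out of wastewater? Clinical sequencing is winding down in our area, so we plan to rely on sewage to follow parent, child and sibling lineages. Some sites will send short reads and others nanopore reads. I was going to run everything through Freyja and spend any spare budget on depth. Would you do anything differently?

I'd change the software before buying depth. Freyja gives each lineage one root barcode, and even with plenty of reads it assigns abundance to the wrong neighbor, sometimes losing a common parent entirely. My money is on real genomes differing from their root and having some of the neighbor's mutations. It also lists minor lineages that aren't present, and there I'd suspect either overfitting or the same mismatch.

WEPP places your reads on a mutation-annotated tree, picks candidate haplotypes and fits their proportions. It then folds rare ones into their nearest candidate, refits, and searches around the survivors until things settle. The defaults, including the 0.5% cutoff, would be my first try.

For short reads, expect around a fifth of the error on known mixtures and closer agreement with clinical proportions. For nanopore, expect around a third on mixtures, although monthly wastewater averages track clinical data about equally well with either tool.

Neither can report a lineage missing from the tree. Get a complete, labeled one covering your sampling dates, run WEPP, and sum by lineage last.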